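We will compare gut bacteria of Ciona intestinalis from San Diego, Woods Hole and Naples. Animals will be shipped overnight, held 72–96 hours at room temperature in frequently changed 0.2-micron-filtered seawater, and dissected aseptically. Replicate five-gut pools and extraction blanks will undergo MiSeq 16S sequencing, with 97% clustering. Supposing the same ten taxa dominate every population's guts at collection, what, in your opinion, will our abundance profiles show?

Your profiles will most likely show a shared core, with largely the same dominant taxa in San Diego, Woods Hole and Naples animals. Expect their proportions and rank order to vary, and most site-specific taxa to lie among the rarer sequences.

The step that deserves thought is the holding period. Three or four days without food at room temperature allows many bacterial generations, so the guts you dissect will differ somewhat from those collected. Food-associated organisms will decline, while residents that live on mucus will gain in relative abundance. To erase the similarity, however, holding would have to drive the populations in different directions or replace their residents. All three start with the same dominant taxa and receive the same treatment, so shifts should be broadly parallel. Filtered water supplies few newcomers, and frequent changes limit the buildup of bacteria shed by the animals. Any of the ten that was merely passing through with food could drop out, but it would tend to do so at all three sites. Clearing that material is useful when the aim is to compare gut residents.

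The rest of the design also favours recovering the shared pattern. Pooling five guts damps individual variation, and replicate pools show how much remains. Extraction and primer biases will affect a given taxon similarly across sites. Clustering at 97% merges close relatives, so local strains of one species will usually appear as a single shared unit. Ordinary MiSeq depth is ample for dominant organisms, and the blanks will let you check that these come from the guts.

The design is suitable for the comparison, and the percentages should be reported as those of cleared guts.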